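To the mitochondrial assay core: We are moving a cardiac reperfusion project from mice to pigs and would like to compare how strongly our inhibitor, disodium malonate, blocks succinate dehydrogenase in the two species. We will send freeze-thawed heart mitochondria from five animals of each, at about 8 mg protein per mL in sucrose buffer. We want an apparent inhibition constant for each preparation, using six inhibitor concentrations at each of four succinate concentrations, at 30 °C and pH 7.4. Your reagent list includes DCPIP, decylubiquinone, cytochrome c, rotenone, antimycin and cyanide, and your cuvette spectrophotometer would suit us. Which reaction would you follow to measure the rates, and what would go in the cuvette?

These mitochondria have been frozen and thawed, so coupled respiration would be unreliable, but their leaky membranes should give succinate and malonate access to the enzyme without transport. At 8 mg per mL, there should be ample heart protein for twenty-four conditions per animal plus uninhibited rates.

Following cytochrome c would bring in complex III and the endogenous quinone pool, either of which could limit flux differently in mice and pigs. Decylubiquinone with DCPIP gives a more direct measure of complex II. The artificial acceptors do not trouble me much, because malonate competes at the succinate site and the goal is an apparent constant under matched conditions.

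Differences in enzyme content should change maximal velocity without shifting that constant, and malonate should greatly exceed the enzyme concentration. Electron loss through the remaining chain can be blocked with the listed inhibitors. Bound oxaloacetate matters more, since its gradual release could bend the traces differently between preparations. Warming with succinate should relieve that, provided I count this succinate in the final concentration.

I would follow decylubiquinone-mediated DCPIP reduction at 600 nm and 30 °C. Each 1 mL cuvette would contain 25 mM potassium phosphate at pH 7.4, 1 mg fatty-acid-free albumin, 60 µM DCPIP, 2 µM rotenone, 2 µM antimycin, 0.3 mM cyanide and about 5 µg protein. I would use 0.2, 0.6, 2 and 6 mM succinate with 1, 3, 10, 30, 100 and 300 µM malonate, plus uninhibited controls, start with 50 µM decylubiquinone, and fit each animal's initial rates globally to competitive inhibition. My two precautions would be a uniform ten-minute preincubation with the assay succinate before adding malonate and acceptors, and subtraction of a blank containing saturating malonate. I am confident this will compare the species fairly, though less sure that my concentration range is ideally centred.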